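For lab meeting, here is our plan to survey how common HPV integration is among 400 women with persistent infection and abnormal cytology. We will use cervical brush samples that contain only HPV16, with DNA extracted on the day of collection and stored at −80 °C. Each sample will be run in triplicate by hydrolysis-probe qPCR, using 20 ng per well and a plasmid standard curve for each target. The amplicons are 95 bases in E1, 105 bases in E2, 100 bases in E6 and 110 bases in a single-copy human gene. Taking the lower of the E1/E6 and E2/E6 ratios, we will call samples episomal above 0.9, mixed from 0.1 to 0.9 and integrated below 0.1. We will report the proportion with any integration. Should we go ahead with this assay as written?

The logic is that integration often disrupts E1 or E2 while retaining E6, so I need to ask whether a low ratio reliably means integration, and whether a normal one excludes it.

Several possible problems are already handled. Prompt extraction, cold storage and short, similarly sized amplicons make differential degradation unlikely. Restricting samples to HPV16 removes interference from other types, and separate standard curves address differences in efficiency. Measuring E1 also catches some disruptions that E2 alone would miss.

The 0.9 boundary troubles me more. At ideal efficiency, it corresponds to log2(1/0.9) = 0.15 cycles, which is comparable to ordinary qPCR error. Triplicates reduce random scatter but leave calibration bias, and taking the lower of two ratios gives each purely episomal sample two chances to be called mixed. Since mixed counts as integration, those errors go straight into the headline proportion.

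Could I simply lower the cutoff? That would sacrifice real cases. A sample with 95 episomes for every five disrupted integrated copies gives 95/(95 + 5) = 0.95 and is already called episomal. Such dilution is plausible in brushings, which pool lesion cells with productively infected cells carrying many episomes. The human gene measures cell input but cannot separate those populations.

Would perfect precision solve it? No, because integrated tandem copies can retain E1 and E2, and breakpoints can spare both short amplicons. Either can give a ratio near one. Conversely, a deleted episome can give a low ratio without integration. I cannot assume these errors cancel, and 400 women would only narrow the interval around a potentially biased estimate.

I would not go ahead as written. I would use HPV16 capture sequencing on the stored DNA to identify virus–human junctions, keeping qPCR for viral load. My two precautions would be to establish the detection limit by diluting integrated DNA into an episomal background, and to confirm a subset of junctions by PCR. I am confident that the ratios cannot establish the prevalence of any integration, and I expect appreciable disagreement with junction calls, though I cannot predict the net direction.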